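Why might populations with one history receive very different expansion dates? Two expansions can leave two peaks in the distribution of DNA differences. A model permitting only one follows whichever dominates at each site, and may still pass its fit test. Generally, a mistaken constraint resurfaces as error in the fitted numbers.

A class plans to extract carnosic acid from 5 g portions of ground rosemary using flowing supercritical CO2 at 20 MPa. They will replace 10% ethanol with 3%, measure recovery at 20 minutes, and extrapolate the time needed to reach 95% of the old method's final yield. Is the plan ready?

Part of this model is also decided beforehand, leaving the rest to compensate if it is wrong.

| Role | Genetics | Rosemary |
|---|---|---|
| Imposed | One expansion | One final yield |
| Possibly overlooked | Second peak | Lower plateau |
| Distorted | Date | Rate and run time |

The class could therefore expect a recovery that never arrives. The analogy cannot tell us whether rosemary behaves this way, and extraction reports vary: weaker fluids sometimes level off low and sometimes nearly catch up. Unlike a second peak, the evidence would not be visible in the planned data, so a pilot is needed.

Collect timed fractions at both ethanol levels for at least twice the normal duration. Plot cumulative yield per gram against solvent per gram, and estimate each plateau independently. Share a plateau only if the curves converge, and read the benefit of extra time from the 3% curve.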